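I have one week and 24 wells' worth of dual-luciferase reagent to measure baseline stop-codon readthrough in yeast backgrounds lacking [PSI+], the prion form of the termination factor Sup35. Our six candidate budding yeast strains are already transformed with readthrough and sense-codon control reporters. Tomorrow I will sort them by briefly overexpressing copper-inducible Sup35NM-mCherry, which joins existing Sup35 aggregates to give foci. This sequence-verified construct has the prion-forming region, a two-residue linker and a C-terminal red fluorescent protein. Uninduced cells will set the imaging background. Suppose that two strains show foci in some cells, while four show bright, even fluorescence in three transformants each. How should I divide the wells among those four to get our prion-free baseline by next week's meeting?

Four strains, two reporters and three cultures make exactly 24 wells, so the division is easy if those four really lack the prion. Let's see whether even fluorescence tells us that.

Poor induction won't explain it, because the cells are bright, and three transformants with a verified construct argue against a bad clone. But brightness only shows that mCherry is present. I know Sup35NM is largely disordered and vulnerable to proteolysis, and red fusions can be clipped near their junctions. I can't tell whether this linker allows that, but if most of the fluorophore were released, its glow could hide the little that joins aggregates. Every transformant would fail alike, and uninduced cells wouldn't reveal it.

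Do the two strains with foci rescue the test? Only partly, since protease activity and prion variants can differ between backgrounds, and foci in just some cells hardly demonstrate sensitive detection. A missed prion remains a risk, and it could raise readthrough severalfold while looking like an ordinary strain difference.

We could compare each strain before and after curing, but that takes 48 wells in triplicate. You only need the prion-free value, though, so could we simply cure them all in time? Guanidine hydrochloride at about 3 to 5 mM is known to inhibit Hsp104, stopping prion seeds from multiplying while division dilutes them. A thousand seeds fall to about one per cell after ten generations, and to one per thousand cells after twenty. At two to three hours per generation, that takes under three days, provided the cultures keep dividing. The reporter plasmids should stay under selection.

So I'd start the reporter cultures in selective medium with guanidine today, keep your four after tomorrow's imaging, and dilute them repeatedly through at least twenty generations. Give them two days of growth without guanidine, then assay on day six, using three independent cultures per reporter per strain. I'm fairly confident that will give you a prion-free baseline. Spend six wells on each strain, all on the cured derivatives.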